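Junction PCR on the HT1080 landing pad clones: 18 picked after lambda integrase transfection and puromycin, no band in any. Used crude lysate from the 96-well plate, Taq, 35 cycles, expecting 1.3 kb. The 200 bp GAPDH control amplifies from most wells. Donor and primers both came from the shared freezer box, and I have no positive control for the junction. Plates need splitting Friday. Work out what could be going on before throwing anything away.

My best bet is that the PCR is failing. A 200 bp GAPDH band doesn't show that crude lysate will support 1.3 kb, and the junction assay is unproven. In order of likelihood:

1. The lysate is too dirty. I'll test it neat and at 1:10 alongside purified DNA, using a known genomic amplicon of 1 to 1.5 kb. If only purified DNA works, I'll switch to that.
2. The primers or donor are wrong. Today I'll map the primers onto the predicted integrant, checking for one in the pad and one in the donor, facing each other. Then I'll reorder them and sequence the donor. If it carries both attB and attL, the IntC3 variant tends to join an attP pad to attL and insert the whole plasmid, which attB junction primers can miss. In that case I'll also map the donor opened at attL and order primers for those junctions.
3. The cycling is off. I'll try a hot start, inhibitor-tolerant polymerase on pooled clone DNA, with a 55 to 68 °C gradient and 90 seconds of extension.
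4. The clones are random integrants or escapers. This moves up if the donor's puromycin gene has its own promoter or untransfected cells survived.

On Friday I'll split all 18 into plates for growing, freezing and DNA purification. Then I'll test both junctions for each possible route, ideally at 300 to 600 bp, and the empty pad, with parental DNA and a synthetic junction fragment as controls. I'll only discard clones that retain the empty pad and lack both junctions. If that's all of them, I'll retransfect with verified plasmids and a no-integrase control.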